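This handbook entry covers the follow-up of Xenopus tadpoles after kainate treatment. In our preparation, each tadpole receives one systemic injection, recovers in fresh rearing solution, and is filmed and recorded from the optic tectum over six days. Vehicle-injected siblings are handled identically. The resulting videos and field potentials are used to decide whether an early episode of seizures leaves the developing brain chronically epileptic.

1. Reserve extra injected animals for drug measurement. Kainate can persist for days in zebrafish larvae despite clean water, and tadpole clearance needs its own check.
2. Collect heads at 15 minutes, two hours and every day through the last recording, which matters most. Pool about five per sample from each of four batches, with vehicle controls to reveal background.
3. Lyse in cold dilute formic acid with an internal standard to correct for losses, then precipitate proteins with acetonitrile.
4. Quantify by liquid chromatography with tandem mass spectrometry (positive mode, m/z 214.0 to 168.1). Run standards, because ratios require a linear response.
5. Divide each mean by the largest time-point mean, and overlay the behavioral and electrical results. Retention shows that drug action is possible, without proving receptor exposure.
6. Test for epilepsy where the curve becomes negligible. A seizure-free interval is insufficient, because sensitivity to lingering drug may rise with development or injury.
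7. If kainate persists or went unmeasured, report recurrent seizures after injection, stating that ongoing stimulation cannot be separated from lasting network change.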